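Does a well-folded protein necessarily work? A small helical protein carrying a grafted binding motif can withstand heat yet bind poorly, possibly because its helices are misaligned. A distant crosslink can greatly improve binding, which melting temperature would not predict. Meeting an easy requirement says little about a stricter one.

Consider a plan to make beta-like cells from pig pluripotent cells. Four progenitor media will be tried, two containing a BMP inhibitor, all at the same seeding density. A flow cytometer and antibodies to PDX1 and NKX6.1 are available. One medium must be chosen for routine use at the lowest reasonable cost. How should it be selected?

The convenient measurement falls partway through the process, where cells destined to stall can look like those that will finish. PDX1/NKX6.1 staining is the counterpart of folding, and endocrine differentiation of binding. Ranking by the stain could favour an unproductive medium.

Human double-positive cells made without BMP inhibition can harbour an intestinal program and differentiate very poorly. Pig cells may do likewise, so add a CDX2 antibody validated for pig, and divide triple-positive cells by all double-positive cells. Shortlist media with abundant, largely CDX2-negative progenitors. This cannot pick the winner, because in human cultures brief early LDN193189 lowers CDX2 without the endocrine gain that sustained Noggin brings. Put the shortlist through one common induction, and select on C-peptide+/NKX6.1+ yield.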